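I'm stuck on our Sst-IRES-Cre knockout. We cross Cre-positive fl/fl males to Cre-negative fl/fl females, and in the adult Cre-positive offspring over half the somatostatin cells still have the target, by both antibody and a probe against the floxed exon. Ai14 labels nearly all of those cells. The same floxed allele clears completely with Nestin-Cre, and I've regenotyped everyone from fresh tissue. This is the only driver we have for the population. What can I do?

Your best move is to make the mice flox/null, so Cre has only one allele to cut per cell. Most likely this driver recombines your locus inefficiently. Ai14 is an unusually easy substrate and needs only one event, while Nestin-Cre acts early, in dividing progenitors. The retained exon signal argues against lingering protein.

Make the null with a germline deleter such as CMV-Cre, then breed that Cre out. Check your Nestin-Cre descendants by deletion-specific PCR first, since that line often recombines in the germline and you may already have it. Cross Sst-Cre/+; null/+ to fl/fl, and a quarter of pups will be Cre-positive flox/null. Include Cre-negative flox/null littermates to control for losing one copy everywhere, and Cre-positive fl/+ littermates for the driver. Score a few brains with your exon probe before expanding.

Avoid making the driver homozygous, because the knock-in reduces somatostatin expression and would confound your phenotype.

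If deletion is still partial, or you need only one region soon, inject a Cre-dependent AAV expressing more Cre, so the existing driver triggers a much larger dose in the same cells. Titrate it and check Cre-negative fl/fl mice, since slight leak will delete elsewhere. Cre-dependent SaCas9 with a guide against your gene is the fallback. Allow three to four weeks for either, and judge deletion by the target itself.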